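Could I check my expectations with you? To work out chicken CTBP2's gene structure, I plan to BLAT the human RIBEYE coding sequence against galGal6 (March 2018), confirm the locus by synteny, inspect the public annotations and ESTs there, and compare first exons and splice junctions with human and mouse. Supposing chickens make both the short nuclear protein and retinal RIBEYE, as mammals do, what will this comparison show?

Your search should find the locus easily, because the downstream exons shared by both proteins are highly conserved, and synteny will distinguish CTBP2 from CTBP1. The harder part is that the two transcripts differ only in their alternative first exons, which are the features these resources capture worst.

Chicken annotation rests on far less transcript evidence than human or mouse annotation. RIBEYE is largely confined to cells with ribbon synapses, which general cDNA collections sample poorly, and partial ESTs often stop short of a long transcript's 5′ end. Losing just one first exon makes a two-isoform gene look like a single-isoform gene, and that is a substantial possibility in galGal6.

BLAT only partly fills the gap. The RIBEYE-specific A domain is more divergent than the shared region, so nucleotide matches may be patchy. Your query also lacks the short isoform's first exon altogether, and that exon has little coding sequence and lies in the kind of GC-rich region that assembles poorly in birds.

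I would expect the right locus, conserved shared splice junctions and probably an upstream A-domain match, but an incomplete set of transcript models that does not cleanly reproduce both mammalian starts, even though chickens make both proteins. Exactly what is missing will depend on the annotation track and release, and absence there would not indicate evolutionary loss. Search with both proteins using TBLASTN, then align late embryonic or mature chicken retinal RNA-seq and look for junctions from each first exon into the shared exons. RT-PCR and 5′ RACE can confirm the structures.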